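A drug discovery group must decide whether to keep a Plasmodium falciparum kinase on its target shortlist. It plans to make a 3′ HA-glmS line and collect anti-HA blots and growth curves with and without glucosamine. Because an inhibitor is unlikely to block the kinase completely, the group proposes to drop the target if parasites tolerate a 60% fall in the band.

**1. How could that rule discard a good target?**

It could credit parasites with surviving a shortage they never faced. The cassette can raise starting expression, and more than doubles it at pfut in 3D7 trophozoites. If the kinase started at 2.5 times normal, a 60% fall would leave 2.5 × 0.4 = 1, exactly the parental amount. Shifts at other loci are poorly characterised, so the kinase needs its own measurement.

**2. What should the group measure?**

It should grow parent and tagged clones with and without 5 mM glucosamine, then blot stage-matched samples at about 120 hours. An antibody to the native kinase is needed because anti-HA misses the parent. After tubulin normalisation, baseline (untreated tagged/untreated parent) times fraction remaining (treated tagged/untreated tagged) gives the share of normal kinase left. Growth should be followed for three cycles, checking that treatment does not affect the parent.

**3. How should it decide?**

It should apply its 60% threshold relative to the parent. If treated kinase remains near normal, it should keep the target listed and pursue stronger depletion or conditional deletion.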